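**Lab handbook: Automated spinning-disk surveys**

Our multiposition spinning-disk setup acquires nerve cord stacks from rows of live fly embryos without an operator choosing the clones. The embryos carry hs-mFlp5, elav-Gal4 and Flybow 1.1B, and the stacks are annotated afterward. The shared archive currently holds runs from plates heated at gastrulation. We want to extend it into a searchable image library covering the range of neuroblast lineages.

Colored clones arise when heat-induced recombination switches the reporter, apparently in delaminated neuroblasts and often after their first division. Heating only at gastrulation thus leaves late-delaminating lineages scarce, however many positions we scan.

1. Prepare two cohorts from one-hour lays at 25°C. Shock one at stages 5–8 and the other at stage 11, to catch both early and late neuroblasts.
2. Immerse sealed plates at 37°C for 28 minutes initially, adjusting so that neighboring clones can be distinguished.
3. Restrain further switching at 14.5°C for 16–18 hours (early) or 20 hours (late). Rewarm at 25°C for 5.5 or 2 hours, respectively, to boost fluorescence, and scan at stages 16–17.
4. Take early lineages from early runs, because late shocks miss more of their progeny.
5. Annotate by location and axon route against dye-labeled references, because first-born cells are often unmarked.
6. Review lineage totals per cohort, since these windows rest on limited evidence and cannot guarantee coverage. Retime shocks toward a rare lineage's delamination before queuing more embryos.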